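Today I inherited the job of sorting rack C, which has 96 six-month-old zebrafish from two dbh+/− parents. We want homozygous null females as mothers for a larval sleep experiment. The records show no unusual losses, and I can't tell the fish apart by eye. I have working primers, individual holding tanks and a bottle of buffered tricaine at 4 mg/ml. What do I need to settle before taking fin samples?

I expect 96/4 = 24 homozygotes, give or take about four, and perhaps half will be female. Those are exactly the fish that our everyday 0.16 mg/ml bath would often kill, however robust they look. Adult nulls do survive 0.08 mg/ml, so I'll treat all 96 as nulls and use 5 ml of stock in 245 ml of system water.

Could I try the everyday dose on a couple first? No, because more likely than not neither would be a null, and if one were, I might lose it.

I'll book a longer session and work fish by fish, cutting once it has tipped over and stopped reacting to a pinch, with its gills still beating. The bath stays at that strength. Any fish that won't go under recovers uncut until I've spoken to the vet. The others go straight into fresh water, with checks tonight and tomorrow.

Since the dose comes from just one lab's practice, I'll tally deaths and recovery times by genotype. Nulls also sometimes die during or just after mating, so I'll reserve extra females and handle them sparingly.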